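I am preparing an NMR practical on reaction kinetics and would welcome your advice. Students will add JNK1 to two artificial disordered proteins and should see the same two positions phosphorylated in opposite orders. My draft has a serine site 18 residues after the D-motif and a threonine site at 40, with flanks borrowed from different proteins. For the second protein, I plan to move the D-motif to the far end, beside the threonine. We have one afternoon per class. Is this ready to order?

A quick build of that design would give students two sluggish, possibly unfinished reactions where you intended a reversal. Moving the D-motif to the far end puts both sites upstream, where JNK1 phosphorylation is strongly suppressed. Your first protein could mislead them too, since they would credit proximity for an effect of sequence. Across approximately 13 to 43 residues downstream, acceptor and flanks matter much more than distance.

1. Leave the D-motif ahead of both sites in both proteins. Positions 18 and 40 are suitable.

2. Use the same flanks at both sites, including the following proline. This deserves the most care, because borrowed flanks can outweigh serine's advantage over threonine.

3. Put serine at 18 and threonine at 40 in one protein. In the other, put threonine at 18 and serine at 40, changing nothing else.

4. Identify the peaks with single alanine mutants. If identical flanks cause overlap, try different flanks of similar efficiency.

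5. Record time courses, fit p(t) = 1 − exp(−kt), and verify that both sites near completion. Adjust the enzyme amount so that 3/k_slow, the time to about 95%, fits the afternoon.

6. Work out r = k_fast/k_slow for each protein. With the early site at 90%, the late site is at 1 − 0.1^(1/r). A ratio of 2 leaves it at 68%, whereas 10 gives a much clearer 21%.

7. Look for lags, and for altered rates in the alanine mutants. If neither appears, students can treat the sites as independent, with r/(1 + r) of molecules taking the fast site first.

8. If the order fails to flip, suspect residual flank bias and exchange each acceptor along with its flanks.

Rehearse both reactions before writing the handout. Reversal with matched flanks is a prediction drawn mainly from one scaffold, and labs have not all seen the same behaviour.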